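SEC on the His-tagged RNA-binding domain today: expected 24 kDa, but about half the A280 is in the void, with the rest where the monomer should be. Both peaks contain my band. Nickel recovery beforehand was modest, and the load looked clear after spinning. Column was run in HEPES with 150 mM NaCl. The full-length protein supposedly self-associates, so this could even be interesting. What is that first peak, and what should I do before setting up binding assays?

My best bet is that the first peak is your domain bound to E. coli RNA. Nucleic acid absorbs strongly at 280 nm, so it may hold much less than half your protein, and large complexes could also explain the modest nickel recovery.

Measure A260/A280 on both peaks. Clean protein gives about 0.6, while a ratio near 1 or above indicates substantial nucleic acid.

- If the void ratio is high, repeat the prep with Benzonase and 2 mM MgCl2 in low-salt lysis buffer, then add NaCl to 1 M for nickel loading and washing. If RNA persists, add a heparin column. Avoid RNase A, since carryover will ruin RNA-binding assays.
- If it is low, especially with a scattering signal at 320 nm, suspect soluble aggregate, which survives spinning. Try 300 to 500 mM NaCl, 5% glycerol and 1 mM TCEP, and express at 18 °C.
- Real self-association is least likely, since it usually gives a defined or concentration-dependent peak within the column's range. Pursue it by SEC-MALS only with RNA-free protein.

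For the assays, keep the monomer alone, provided its ratio is near 0.6. Rerun a little at your highest working concentration to check it stays monomeric, and incubate some with your RNA probe to check for degradation. If it passes, you can start with today's material.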